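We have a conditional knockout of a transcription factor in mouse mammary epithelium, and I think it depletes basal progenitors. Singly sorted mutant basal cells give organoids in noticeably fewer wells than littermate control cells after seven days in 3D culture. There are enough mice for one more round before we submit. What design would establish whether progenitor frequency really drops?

The standard move is to repeat the organoid count with more animals, but that would reproduce its bias. Mutant progenitors that divide less could leave clones you cannot see, and you would score them as absent.

Spend the last round on a functional readout. At day 7, log each well's appearance and dissociate it into its own secondary colony culture. Including the apparently empty wells matters most. Plate those and the small clones completely, and use a known fraction of big clones. Provide irradiated fibroblasts, serum and EGF, plus 5% oxygen and 10 µM Y-27632, without which basal colony formers are underdetected.

After 6–7 days, compare genotypes on two measures: the fraction of assayed wells producing epithelial colonies, and the distribution of colonies per positive clone, corrected for dilution. Only a fall in the first supports depletion. Tabulate appearance against colony outcome for each genotype, and see whether the conclusion survives requiring several colonies, since one could come from an undivided founder.

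Culture may awaken latent potential, so also run colony assays on freshly sorted cells. Any claim about stem cells would need transplantation.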